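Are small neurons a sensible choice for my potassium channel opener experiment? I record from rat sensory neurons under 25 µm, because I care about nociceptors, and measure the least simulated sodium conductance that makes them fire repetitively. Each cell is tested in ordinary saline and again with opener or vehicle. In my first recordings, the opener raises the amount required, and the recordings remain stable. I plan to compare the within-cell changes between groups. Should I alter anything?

This threshold cannot go below zero, and small sensory neurons usually start fairly near the point of repetitive firing. That matters when you want to measure a fall, as with acute inflammatory mediators. Small cells then have little distance to travel, and a drug preventing the fall is easier to detect in somata above 30 µm.

Your opener raises the threshold, however. A low starting value leaves plenty of room in that direction, and small neurons are the population you care about. Go ahead with them as planned.

Hold temperature and simulated channel kinetics constant, and bring the membrane to −65 mV in both conditions. Using two-second steps, recheck rheobase as you increase the conductance, and note the lowest value that produces more than three spikes at rheobase. Divide by capacitance, subtract each cell's baseline from its treated value, and compare opener with vehicle, allowing for baseline. The vehicle group will account for drift over the recording. Use the spread of your own early measurements to decide how many cells you need.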